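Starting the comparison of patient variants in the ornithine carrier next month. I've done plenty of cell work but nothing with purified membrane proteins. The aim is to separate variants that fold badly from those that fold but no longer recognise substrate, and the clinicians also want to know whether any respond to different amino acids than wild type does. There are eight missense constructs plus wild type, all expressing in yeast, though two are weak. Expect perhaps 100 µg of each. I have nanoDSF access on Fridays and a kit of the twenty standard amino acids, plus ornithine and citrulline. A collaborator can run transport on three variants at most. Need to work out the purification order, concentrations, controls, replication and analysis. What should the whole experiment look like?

Use melting temperature to assess folding and ligand shifts to assess recognition.

1. Pilot wild type in LMNG with cardiolipin, confirming an ornithine shift before proceeding.
2. Purify variants in batches alongside wild type, leaving the weak two until last, with larger cultures.
3. Use 10 µl capillaries at 0.1 mg/ml, giving roughly 80 after losses. Ramp at 1°C/minute.
4. Screen all 22 compounds in duplicate at 10 mM, pH matched, with six buffer controls and protein-free blanks. Tryptophan and tyrosine interfere optically.
5. Titrate ornithine and new hits with the remainder, then confirm with independent preps. Glycine and alanine can nonspecifically add up to about 1°C, so also test hits at 10 and 50 mM on carriers with unrelated substrates (phosphate, ADP/ATP, oxoglutarate) in matching buffer. Discount shifts they share.
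6. Compare shifts from each variant's own baseline with wild type's. Low or absent transitions suggest misfolding, while normal melts without specific shifts suggest lost recognition.
7. Send one unstable, one unresponsive and, if any passes step 5, one altered-specificity variant for transport against wild type, since binding doesn't prove transport.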